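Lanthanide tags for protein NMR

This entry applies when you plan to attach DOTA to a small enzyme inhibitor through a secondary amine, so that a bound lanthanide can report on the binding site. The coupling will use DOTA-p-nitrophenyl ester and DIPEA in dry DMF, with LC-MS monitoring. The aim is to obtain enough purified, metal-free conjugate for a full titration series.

1. Let the amine react completely at room temperature, which takes about 48 hours.

2. Extract the masses given by amine + 386.18 + 121.02n for n = 0 to 3. Values above zero indicate conjugate with extra p-nitrophenyl groups, which direct HPLC would discard. Skip to step 6 if there are none.

3. Incubate two samples with internal standard for 3 hours, one at 70 °C and one at room temperature. Heat clears these adducts from sulfonated biaryl PD-L1 ligands, likely by regenerating product, but your inhibitor may behave differently. Even for those ligands, it is not established as better than purifying at once.

4. Heat the batch at 70 °C for 3 hours only if the hot sample gained more product. Do so before evaporation or acidification, and never with the protein present.

5. Recheck a heated batch for product growth, because adduct loss alone does not prove recovery.

6. Remove the solvent from the cool mixture and purify on C18 in water/acetonitrile with 0.1% TFA. Monitor 317 nm to locate p-nitrophenol, and pool the conjugate fractions that are free of it.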